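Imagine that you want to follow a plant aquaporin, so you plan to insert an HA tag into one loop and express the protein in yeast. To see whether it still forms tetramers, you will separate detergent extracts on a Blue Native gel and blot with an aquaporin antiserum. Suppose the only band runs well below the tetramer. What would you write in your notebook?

Write only that the antiserum detected a smaller form. In the overproduced, c-Myc-tagged bacterial channel P66, antiserum misses one mutant's complete complex, which anti-tag antibody reveals. Anti-tag, in turn, misses another mutant that antiserum detects. Whether aquaporins behave likewise is unsettled, but if so, you could discard a good construct. So probe duplicate blots with both antibodies, including equally expressed untagged protein and yeast without it, and measure water transport separately. Call assembly or stability impaired only when both probes show smaller forms alone and the untagged protein assembles fully.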